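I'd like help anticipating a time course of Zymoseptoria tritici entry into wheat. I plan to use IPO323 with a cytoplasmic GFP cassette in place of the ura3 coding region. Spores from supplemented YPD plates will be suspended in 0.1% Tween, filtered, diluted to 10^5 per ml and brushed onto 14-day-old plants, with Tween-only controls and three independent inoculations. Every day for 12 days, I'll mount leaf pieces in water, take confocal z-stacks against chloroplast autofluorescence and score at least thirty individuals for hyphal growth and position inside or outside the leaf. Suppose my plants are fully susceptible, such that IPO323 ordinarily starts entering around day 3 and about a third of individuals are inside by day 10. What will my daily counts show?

The ura3 gene encodes an enzyme essential for making pyrimidines, so replacing it leaves your strain dependent on external uracil or uridine. Supplemented YPD supplies these, but Tween and the leaf surface offer almost none. Cytoplasmic GFP itself is usually a negligible burden, but this insertion site matters.

Your counts will probably show fluorescent spores, some making short germ tubes from stored reserves and then stalling. Entry should stay at or near zero through day 12, far short of a third by day 10, however susceptible the plants. Use a strain with GFP at a neutral locus and ura3 intact, or restore ura3, and confirm growth on uracil-free minimal medium before inoculating.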